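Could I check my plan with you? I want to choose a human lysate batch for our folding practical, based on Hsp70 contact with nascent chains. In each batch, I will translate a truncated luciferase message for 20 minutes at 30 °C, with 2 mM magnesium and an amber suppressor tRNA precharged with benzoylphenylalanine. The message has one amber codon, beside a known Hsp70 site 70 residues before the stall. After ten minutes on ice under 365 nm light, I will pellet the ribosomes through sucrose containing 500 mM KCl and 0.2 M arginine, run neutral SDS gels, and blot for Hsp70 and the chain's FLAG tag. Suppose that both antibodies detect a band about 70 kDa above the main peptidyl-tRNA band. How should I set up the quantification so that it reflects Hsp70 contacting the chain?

The natural measure is the fraction of stalled chains that become crosslinked, so the question is whether anything besides Hsp70 contact could change that fraction between batches.

At 70 residues from the stall, your probe should be well outside the exit tunnel. Salt and arginine may strip bound Hsp70, but they come after covalent capture. Neutral gels preserve peptidyl-tRNA, and chains terminated at the amber codon are released and shorter, so they should not enter the measurement. Detection by both antibodies at the expected shift supports an Hsp70 adduct, although ubiquitinated stalled chains could contribute FLAG background there.

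The denominator is less secure. Using the main band assumes that every chain passing the amber codon carries benzoylphenylalanine. That is reasonable where the suppressor is ignored by the host's synthetases, but orthogonality in another translation system does not establish it in human lysate. Once your precharged tRNA has delivered or lost its probe, nothing reloads it with benzoylphenylalanine. A human synthetase might recharge it with an ordinary amino acid, or an endogenous tRNA might read through the codon.

Either route would give a FLAG-tagged peptidyl-tRNA of the same size that pellets normally but cannot crosslink. Low magnesium and a short reaction should limit misreading, but they do not exclude recharging. If this varies between batches, a lysate with good Hsp70 engagement could look poor.

I would therefore quantify unsaturated FLAG signals within each lane, dividing the shifted band by the sum of the shifted and main peptidyl-tRNA bands, and use the Hsp70 blot only for identity. Add two controls for each batch. First, subtract the shifted fraction in an unirradiated aliquot. Second, run a matched translation with uncharged suppressor tRNA to estimate how much stalled chain forms without the probe.

If that product is negligible, rank batches on the ratio. If it is substantial, switch to a more orthogonal suppressor before ranking, since subtraction would be only approximate without charged tRNA competing. I am fairly confident that your band represents Hsp70 contact, but would trust the ranking only once that second control is clean.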